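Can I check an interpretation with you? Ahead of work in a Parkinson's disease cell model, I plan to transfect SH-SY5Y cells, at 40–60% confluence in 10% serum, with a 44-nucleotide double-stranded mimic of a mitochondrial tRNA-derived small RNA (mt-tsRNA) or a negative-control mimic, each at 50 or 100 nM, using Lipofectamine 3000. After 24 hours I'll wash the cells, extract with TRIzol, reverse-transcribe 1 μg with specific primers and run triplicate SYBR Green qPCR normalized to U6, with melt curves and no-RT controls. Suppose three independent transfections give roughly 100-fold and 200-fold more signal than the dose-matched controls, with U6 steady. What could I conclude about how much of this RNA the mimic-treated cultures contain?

Your baseline is itself transfected, and lipid or duplex RNA stress could shift endogenous mt-tsRNA levels. However, the dose-matched controls share that exposure, so it is already built into the comparison, and a shift of even a few-fold could not explain a 100-fold difference.

With steady U6, a single expected melt peak and clean no-RT controls, you can conclude that the washed cultures contain roughly 100 and 200 times as much of this sequence as their respective controls at 24 hours. The increase is reproducible and approximately proportional to dose. These figures describe relative total abundance, counting endogenous RNA and culture-associated mimic together.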